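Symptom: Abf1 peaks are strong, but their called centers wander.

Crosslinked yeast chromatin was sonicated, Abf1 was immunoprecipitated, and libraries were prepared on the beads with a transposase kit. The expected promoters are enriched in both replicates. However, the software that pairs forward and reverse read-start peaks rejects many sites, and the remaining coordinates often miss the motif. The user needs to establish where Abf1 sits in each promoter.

The likely cause is tagmentation, which can leave both strands' 5′ ends on both sides of a site and favor longer inserts. Neither more Tn5 nor correcting for its 9 bp duplication will restore separation.

Repeat the ChIP with short sonicated fragments. Elute, reverse crosslinks, purify, end-repair and A-tail, then ligate adapters with T4 DNA ligase and amplify. Reads will now start at breaks flanking the protein. Evidence spans few factors, so verify forward-left and reverse-right lobes at isolated motifs before calling sites midway between the two modes.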